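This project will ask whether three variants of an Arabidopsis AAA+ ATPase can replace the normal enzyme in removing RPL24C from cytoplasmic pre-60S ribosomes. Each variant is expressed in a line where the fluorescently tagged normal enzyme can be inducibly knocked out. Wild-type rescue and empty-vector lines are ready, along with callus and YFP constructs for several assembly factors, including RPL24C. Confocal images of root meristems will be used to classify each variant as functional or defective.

**Reporter.** We will first select a reporter that is almost absent from the uninduced cytosol, starting with N-terminally tagged YFP-NOG1-1. This nucleolar factor is expected to leave particles only after RPL24C. Any line whose cytosol approaches nucleolar brightness will be rejected. BUD20-YFP is the fallback, although its support is only qualitative.

RPL24C-YFP will not be used for classification. It is already abundant in the Arabidopsis cytosol, and blocking release lowers that signal instead of raising it as in yeast or human cells. Because images combine free and bound protein, a defective variant could pass as functional while RPL24C accumulates on particles.

**Shuttling.** Seedlings will receive leptomycin B at 10 µg/mL, which should confine the reporter to the nucleus.

**Acquisition.** Induced and uninduced meristems will be imaged about three days after induction under identical settings. Loss of the tag on the normal enzyme will identify knockout cells.

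**Scoring.** The primary outcome will be mean cytosolic intensity minus background. Variation among control roots will set the threshold for an increase, since existing evidence supports only the direction of change. The induced empty-vector line should exceed this threshold, and the wild-type rescue should stay below it. We will also report (cytosol − background)/(nucleus − background), but it will not decide a call, because nuclear loss alone inflates it.

**Confirmation.** Callus will be harvested six days after induction. Cytosolic 60S fractions will be separated on sucrose gradients and compared by mass spectrometry, with normalization to total signal.

**Interpretation.** A variant will be called release-defective when cytosolic reporter intensity rises and RPL24C, NOG1-1 and BUD20 are all enriched over controls. One that matches the wild-type rescue in both assays will be called functional. An imaging change alone will remain unresolved, because the plant release order is inferred from yeast and other maturation faults could move the reporter.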